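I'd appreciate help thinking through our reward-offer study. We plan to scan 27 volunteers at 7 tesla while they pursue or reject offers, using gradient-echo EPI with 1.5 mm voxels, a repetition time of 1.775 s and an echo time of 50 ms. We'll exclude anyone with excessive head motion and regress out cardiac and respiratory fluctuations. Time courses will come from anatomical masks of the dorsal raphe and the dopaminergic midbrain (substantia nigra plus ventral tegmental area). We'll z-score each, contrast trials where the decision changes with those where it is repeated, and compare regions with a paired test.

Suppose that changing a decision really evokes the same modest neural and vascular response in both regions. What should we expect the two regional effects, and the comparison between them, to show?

If this study produced a convincing but false regional difference, I would look first at the echo time, because neither motion exclusion nor physiological regression checks how much signal remains at readout. The substantia nigra is rich in iron, and its T2* at 7 T is roughly 10 to 15 ms, against roughly 25 to 35 ms around the dorsal raphe. At 50 ms, you would retain only about 1 to 4% of the initial nigral signal, compared with about 15 to 25% in the raphe. The ventral tegmental area has less iron and will fare better, but the nigra makes up much of your combined mask.

The same change in relaxation rate would ideally give the same percentage signal change in both regions. In the nigra, however, that percentage applies to a signal near the thermal noise floor. Z-scoring then divides each time course by its own standard deviation, so your coefficients express response relative to total fluctuation. The noisier region gets the smaller effect even when the biology is identical.

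The larger midbrain mask will average away some thermal noise, and the raphe has its own pulsation and partial-volume problems beside the aqueduct. These could narrow the gap, but I would not expect them to reliably offset a five- to tenfold signal disadvantage across much of the mask. Because the bias has the same direction in everyone, a paired test will treat it as a real effect.

You should therefore expect a modest raphe effect, a smaller or undetectable midbrain effect, and a comparison favouring the raphe, possibly significantly, that falsely suggests specificity. Before scanning, shorten the echo time to about 15 to 20 ms or use multi-echo EPI with an early first echo. Pilot T2* and temporal signal-to-noise in each mask, analyse the nigra and ventral tegmental area separately, and report percentage change alongside a positive control such as reward magnitude.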